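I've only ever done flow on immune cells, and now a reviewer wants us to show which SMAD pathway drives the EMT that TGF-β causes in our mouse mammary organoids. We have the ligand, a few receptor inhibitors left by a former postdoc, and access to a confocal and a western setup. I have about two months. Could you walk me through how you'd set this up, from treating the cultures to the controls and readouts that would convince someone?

I'd compare inhibitors first, then confirm with knockdowns. The catch is that ALK5 inhibitors such as SB-431542 block both SMAD2/3 and TGF-β-induced SMAD1/5 at standard doses, so they can't identify the branch. LDN-193189 preferentially but only partly blocks TGF-β-induced SMAD1/5, and both branches may contribute.

Spend two weeks piloting 2 to 5 ng/mL TGF-β1 with DMSO, 10 µM SB-431542 or 1 µM LDN-193189, added an hour earlier. LDN alone may block EMT, but a negative result wouldn't exclude SMAD1/5. So also test 0.125 to 0.25 µM SB-431542 with and without LDN, since the combination can remove the remaining signal while sparing SMAD2. Include untreated, inhibitor-only and BMP4 controls. Remove any A83-01 or Noggin from the medium beforehand. Blot phospho-SMAD2, phospho-SMAD1/5 and totals at one hour, releasing organoids from the matrix on ice with phosphatase inhibitors. Titrate in your organoids, choosing the lowest SB dose that, with LDN, clears induced phospho-SMAD1/5 and spares phospho-SMAD2.

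Over the next month, run three independent preparations for four to five days, refreshing treatments every two days. Image E-cadherin, vimentin and F-actin, scoring about 30 organoids per condition blind, and confirm by western. Basal cells already express vimentin, so include keratin 8. Your flow skills will help for measuring EpCAM loss and viability.

Order lentiviral shRNAs now against Smad3 (ideally also Smad2) and Smad1 plus Smad5, with two sets each and a nontargeting control. Blocking EMT while the other branch still signals is the convincing result, though incomplete knockdown can give a false negative. If transduction stalls, use siRNA in NMuMG cells as supporting evidence.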